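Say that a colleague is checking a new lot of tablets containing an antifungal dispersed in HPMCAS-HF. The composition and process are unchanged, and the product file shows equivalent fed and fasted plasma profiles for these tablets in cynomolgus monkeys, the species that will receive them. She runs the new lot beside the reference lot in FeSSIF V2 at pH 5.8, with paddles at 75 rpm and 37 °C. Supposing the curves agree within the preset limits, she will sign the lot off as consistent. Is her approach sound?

Yes, it is. A lone test at pH 5.8 can mislead when it is used to forecast how an enteric dispersion will perform in fed animals. Such a formulation can supersaturate that medium yet lose its advantage lower in the monkey's reported fed intestinal range of pH 5–6. Here, fed and fasted exposure are already known to match for the same tablets in the same species. Her test only has to show that the new lot resembles the reference, and the established method serves that purpose.

The routine should run in the ordinary way.

1. She prepares FeSSIF V2 at pH 5.8 and brings it to 37 °C. Using one preparation for both lots keeps differences in medium out of the comparison.
2. She uses the method's usual drug load and volume. A load of about twice the crystalline solubility, Cs, allows supersaturation to show. The value of Cs is the one on file, obtained by stirring excess crystals in the medium for 48 hours at 37 °C and ultracentrifuging.
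3. She tests the specified number of tablets from each lot at 75 rpm. That speed is a good choice, as 150 rpm could hide slow release from a tablet that gels.
4. She samples at the scheduled times, removes undissolved material in the same way for both lots and assays the dissolved concentration, C. She can report this directly or as S = C/Cs, according to the existing specification.
5. She compares release rate and plateau against the limits set beforehand, and records the outcome as a lot comparison.

Nothing in this job calls for additional media or further animal dosing. If the curves meet the limits, she should sign off the lot as consistent and release it for use.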